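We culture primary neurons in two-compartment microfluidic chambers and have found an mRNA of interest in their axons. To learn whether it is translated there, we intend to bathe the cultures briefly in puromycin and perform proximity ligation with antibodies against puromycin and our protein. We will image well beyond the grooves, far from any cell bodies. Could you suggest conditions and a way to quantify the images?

Where you apply the puromycin matters most. Even a 15-minute exposure of cell bodies can yield signal beyond 750-µm grooves, so bathing everything leaves the source unknown.

Set up four conditions with equal pulses, a lower volume on the treated side, and immediate fixation:

- Label axons alone to obtain your main axonal value, A. Inspect the cell bodies, because appreciable signal there means the compartments were not isolated.
- Label the somatic side alone. Verify that it labelled, then score the axons to obtain S.
- Block translation in axons before labelling them to obtain B.
- Give axons target siRNA for about 24 hours before labelling them. Specific puncta should decline.

Divide puncta by tubulin-positive area at fixed distances from the grooves, and repeat in independent cultures. A greater than B, with unlabelled somata, supports axonal translation, especially if A is also greater than S. Use (S − B)/(A − B) as a rough crossover index, and shorten the pulse if it is large. Evidence for crossover is limited, and soluble proteins may show less, so measure it for your target.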